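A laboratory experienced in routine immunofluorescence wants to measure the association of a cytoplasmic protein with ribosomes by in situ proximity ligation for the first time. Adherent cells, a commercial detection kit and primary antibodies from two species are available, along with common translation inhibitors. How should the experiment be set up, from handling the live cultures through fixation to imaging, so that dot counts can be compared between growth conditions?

Fix the cells directly from their growth conditions, without inhibitor pretreatment, because even cycloheximide can change ribosome loading and signaling. Grow them to a matched 50 to 70% confluence, avoid last-minute feeding or cooling, and replace the medium with warm 4% formaldehyde for 15 minutes. Permeabilize with 0.2% Triton for 10 minutes.

If ribosomes need stabilizing, try cycloheximide at 100 µg/mL for 15 minutes at 37°C, checking that dots and phospho-eIF2α, a marker of initiation arrest, stay at vehicle levels. Emetine or longer, stronger cycloheximide can reduce the signal for proteins whose association needs active translation.

Titrate both primaries by immunofluorescence, using a total ribosomal protein antibody, since phospho-S6 varies with growth conditions. Block, incubate overnight at 4°C, and follow the kit, typically 60 minutes for probes, 30 for ligation and 100 for amplification at 37°C. Process all conditions together with shared master mixes in a humid box, varying well positions and never letting them dry.

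Include each primary alone, a known positive pair, an unrelated abundant cytoplasmic protein and ideally a knockdown. To test dependence on translation, add a separate runoff control with harringtonine at 2 µg/mL for 15 to 30 minutes.

Add DAPI and a cell outline stain, then collect z-stacks with identical settings, choosing fields without viewing the PLA channel. Count at least 50 cells per condition in three independent experiments, treating experiments as the replicates. Report dots per cytoplasmic area alongside each protein's staining intensity, since size and abundance both affect counts. If dots merge, dilute the primaries for every condition.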